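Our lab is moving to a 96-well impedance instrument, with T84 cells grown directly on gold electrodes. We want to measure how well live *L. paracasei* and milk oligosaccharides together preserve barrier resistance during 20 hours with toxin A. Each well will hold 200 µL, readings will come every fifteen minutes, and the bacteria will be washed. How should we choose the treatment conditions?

Begin with the fact that your wells will also be culture vessels for the treatment. When an agent multiplies throughout an assay, a heavy seeding can fill the available capacity without help. A partner that promotes growth then has little left to add.

Seed the lactobacilli heavily, and the traces with and without oligosaccharides could overlap, making you miss their cooperation. This is a possible, partial explanation for the behaviour of *L. rhamnosus* on filter inserts, where synergy vanishes above 10⁷ cfu/mL. *L. paracasei* works at 10⁵ on inserts, but its best dose on your electrodes has to be measured.

Start near 10⁵ cfu/mL, which is 2 × 10⁴ cfu per well, and lay out tenfold steps from 10³ to 10⁸ cfu/mL. Run each with and without an oligosaccharide concentration that gives under 10% protection alone, and add toxin two hours later. Look for the greatest excess of combined protection over the summed single treatments, extending the series if that falls at an end. Use only the challenged traces to decide, since resistance can look normal in overdosed wells without toxin. Medium pH is no guide either, because protective cultures can fall to about 5.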